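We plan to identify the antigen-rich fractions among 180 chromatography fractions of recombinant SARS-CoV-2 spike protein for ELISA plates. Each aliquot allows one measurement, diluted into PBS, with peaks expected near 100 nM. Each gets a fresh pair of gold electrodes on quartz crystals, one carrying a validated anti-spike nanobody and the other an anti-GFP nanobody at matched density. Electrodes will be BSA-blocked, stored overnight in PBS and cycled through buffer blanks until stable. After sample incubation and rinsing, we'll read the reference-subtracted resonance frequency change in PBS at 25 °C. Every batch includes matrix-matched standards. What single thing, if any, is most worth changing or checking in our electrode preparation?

We get one reading per aliquot, so we first ask whether a rich fraction will give a clear signal. A spike trimer is roughly half a megadalton, and even a partial layer deposits a few hundred nanograms per square centimeter. Assuming an ordinary 5 MHz crystal, at about 18 nanograms per square centimeter per hertz, we expect ten hertz or more, with coupled water adding to it. That is comfortably measurable on a stable baseline, and 100 nM should give substantial binding to a validated nanobody.

Next we look for things that could imitate binding. Host proteins may stick to the surface, but we have BSA blocking and an irrelevant nanobody at matched density to subtract that contribution. Salt or eluent will vary across the fractions and alter density and viscosity, but we dilute, rinse and read in PBS at a fixed temperature. Fresh electrode pairs remove carryover and regeneration damage.

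Overnight storage could loosen some BSA, whose loss would offset captured mass. However, we cycle through blanks until the signal is stable, so loose material is gone before we spend a sample. A stable surface could still be inactive, but nanobodies generally tolerate a night in PBS, and the matrix-matched standards would expose a failed batch.

Finally, the strongest fractions might approach saturation, and individual crystals will differ somewhat in capacity. Either could blur the ranking near the top of a peak, but neither is likely to make a rich fraction look poor, and our standards will show where the response flattens.

The risk of misidentifying fractions because of electrode preparation looks low, and nothing here warrants an extra step. We can prepare the electrodes as planned.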